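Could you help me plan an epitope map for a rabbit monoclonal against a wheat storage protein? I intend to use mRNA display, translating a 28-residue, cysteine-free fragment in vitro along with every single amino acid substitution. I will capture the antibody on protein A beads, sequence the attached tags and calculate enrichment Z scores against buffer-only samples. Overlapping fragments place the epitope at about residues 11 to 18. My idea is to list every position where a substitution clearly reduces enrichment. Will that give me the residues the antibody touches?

That list could include residues the antibody never touches. Enrichment reflects probe quality, presentation and recovery as well as binding, so one lowered score cannot identify a contact.

Cysteine needs particular care. In PepSeq scans of DNA-barcoded GroEL peptides with mouse monoclonals, adding one cysteine to a cysteine-free peptide can lower enrichment wherever it sits, even outside the epitope. Your probes and antibody differ, so treat this as a risk to check. Buffer-only samples correct for tag abundance and would not remove it.

1. Run the parent and all 19 substitutions per position in triplicate. Confirm that the parent scores well above your cutoff.

2. Choose about five positions well outside the epitope, such as 2, 4, 23, 25 and 27. At each, compare cysteine with serine, alanine and wild type. Your library already contains these controls.

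3. If cysteine behaves like the others, analyse it normally. If it is consistently lower or higher, report it separately and exclude it from contact calls. Do not borrow a correction factor from another assay.

4. Look for agreement among chemically varied substitutions, which is the step that matters most. One workable rule calls a position critical when at least 12 of the 19 give a mean Z below 5. If you have excluded cysteine, do not count it towards the 12. Other flanking changes can move scores widely without a consistent direction by amino acid, so isolated drops are weak evidence whatever the residue.

5. If cysteine variants lose signal and you need it back, first try reducing and thiol-capping the probes. Remove the reagents before adding antibody, and run untreated probes alongside. Disulfides are only one possible explanation, so this may not work. Rescue would implicate thiol chemistry. Otherwise, check probe yield and measure binding to synthetic peptides.

Report the positions where varied substitutions agree, and leave out any supported by cysteine alone.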